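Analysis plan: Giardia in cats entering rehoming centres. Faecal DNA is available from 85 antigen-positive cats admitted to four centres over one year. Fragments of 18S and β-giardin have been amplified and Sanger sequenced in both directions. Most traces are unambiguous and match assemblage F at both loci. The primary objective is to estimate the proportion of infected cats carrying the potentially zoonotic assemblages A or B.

Cats showing F at both loci will be classed as undetermined until an assay able to reveal B has succeeded. Both PCRs often overlook B in mixed infections, so their agreement cannot exclude it. All extracts will therefore undergo glutamate dehydrogenase sequencing, with the panel checked on known A/F and B/F mixtures. Reliable A or B at any locus will count as positive. "None detected" will require successful tests covering both, and failed reactions will leave status unresolved. We will report positives divided by 85 as a minimum, alongside the number undetermined.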